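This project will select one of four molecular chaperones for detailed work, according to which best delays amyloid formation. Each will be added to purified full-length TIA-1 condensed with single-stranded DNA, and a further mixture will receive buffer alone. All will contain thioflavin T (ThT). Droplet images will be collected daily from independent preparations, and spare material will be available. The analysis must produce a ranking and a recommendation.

The ranking will rest on bulk ThT half-times, supported by electron microscopy. Without any chaperone, these condensates keep their shape and look equally bright while the sample forms amyloid. Treating unchanged droplets as evidence of protection could therefore make an inactive chaperone look fully effective.

1. Whole-sample fluorescence will be recorded from mixing. Each condition will have a matching blank containing dye and DNA but no TIA-1. If available, TIA-1 lacking residues 336–360 will serve as a control that condenses without detectable fibrils.
2. Curves that rise clearly above the controls and plateau will be assigned a half-time, defined as the time at which the signal reaches the average of its baseline and plateau values. Two-phase curves will receive a half-time for each phase. These values will not be interpreted as conversion of half the protein.
3. Delay will be calculated as the half-time with chaperone minus the half-time with buffer alone, within each preparation. Its mean and spread will be reported. Curves that stay flat or never plateau will be described separately, without a half-time.
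4. Fresh and aged samples from every condition will be examined by negative-stain electron microscopy. A bulk rise together with new fibrils will count as amyloid formation. Any disagreement, such as fibrils in a sample with a flat curve, will be resolved with another assay before that chaperone is ranked.
5. Images will be taken at fixed, non-saturating settings as a record of appearance. Staining, brightening and shape will contribute nothing to the score. Whether droplets containing a chaperone also look unchanged as fibrils form is not established, and comparing the images with the curves will check this.

A chaperone giving neither a bulk rise nor new fibrils, while the buffer control gives both, will rank first for the period observed. Otherwise, we will advance the one with the longest reproducible delay.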